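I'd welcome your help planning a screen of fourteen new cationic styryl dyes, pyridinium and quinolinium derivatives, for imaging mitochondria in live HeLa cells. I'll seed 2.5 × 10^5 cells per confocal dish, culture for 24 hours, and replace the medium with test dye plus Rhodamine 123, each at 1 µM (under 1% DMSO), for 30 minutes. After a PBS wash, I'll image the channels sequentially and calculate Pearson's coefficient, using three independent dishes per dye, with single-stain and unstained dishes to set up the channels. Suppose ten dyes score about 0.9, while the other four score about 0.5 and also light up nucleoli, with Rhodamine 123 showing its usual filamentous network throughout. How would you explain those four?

Let's follow one dye molecule from the medium. As a lipophilic cation, it crosses the plasma membrane and is drawn into mitochondria by their negative potential. On the way, it can also enter the nucleus and bind nucleic acids. Nucleoli are packed with ribosomal RNA, and styryl dyes often brighten strongly when binding stops them twisting. The wash removes free dye and leaves the bound pool, so we see both compartments.

Could these four have depolarized the mitochondria and then leaked out? That would take a substantial loss of potential, which would also release Rhodamine 123. Its usual filamentous network in the same cells makes that unlikely.

Next the photons reach the detector. Could the nucleolar signal be spillover? Rhodamine 123 isn't in the nucleoli, and sequential imaging with single-stain and unstained dishes covers crosstalk and autofluorescence. Finally, the pixels become a coefficient. Bright nucleoli with no matching rhodamine signal pull it down, as would dye on cytoplasmic ribosomes. Because brightness depends on binding, 0.5 doesn't mean that half the dye is mitochondrial.

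So we'd read those four as having real, lower mitochondrial selectivity, most likely because their structures favour binding to nucleolar RNA alongside some mitochondrial uptake. A larger flat aromatic surface, such as quinolinium, could encourage that, if it matches which dyes they are. Loss of nucleolar staining after RNase, but not DNase, in fixed, permeabilized cells would confirm the target. The other ten are our mitochondrial candidates.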